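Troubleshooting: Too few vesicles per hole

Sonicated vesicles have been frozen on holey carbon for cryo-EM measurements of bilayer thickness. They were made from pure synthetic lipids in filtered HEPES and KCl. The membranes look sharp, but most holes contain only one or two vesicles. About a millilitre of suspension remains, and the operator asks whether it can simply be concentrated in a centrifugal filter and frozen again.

Yes, concentrate it and freeze again. Vesicles captured from cell lysate call for a size-exclusion run first, with the void peak kept, because leftover proteins, protease and fragments probably raise the image background and can be concentrated along with them. These vesicles were made from pure lipid and buffer, so that material was never present, and a column would mainly dilute them. Reduce the volume in short spins, mix gently and prepare fresh grids. If the holes remain sparse, screen blot times and try an ultrathin continuous carbon support.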